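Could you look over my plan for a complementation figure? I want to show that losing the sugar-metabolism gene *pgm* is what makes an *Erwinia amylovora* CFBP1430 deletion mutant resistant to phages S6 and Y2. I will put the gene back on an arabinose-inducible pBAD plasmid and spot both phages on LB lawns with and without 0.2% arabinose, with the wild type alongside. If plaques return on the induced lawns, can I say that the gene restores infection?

The usual approach is to compare induced with uninduced cells and credit the gene for the difference. Its flaw is that the induced plate gains a sugar as well as gene expression, so it misleads whenever the sugar can rescue the mutant alone. That happens in the CFBP1430 *pgm* mutant with phages Bue1, L1 and S2, which infect it on LB containing 0.2% arabinose with no copy of the gene present.

You are scoring S6 and Y2. Arabinose at that dose does not restore infection by either phage in this mutant on LB, so your comparison is sound as planned.

1. Grow the complemented mutant and the wild type to similar densities, keeping selection for the plasmid in the complemented culture.
2. Pour lawns of each on LB with and without 0.2% (wt/vol) arabinose, which is 2 g per liter. Use one batch of medium, with arabinose as the only added sugar.
3. Make tenfold dilution series of S6 and Y2, and spot equal volumes on every lawn. Let the spots dry and incubate the plates together.
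4. Count at dilutions that give separate plaques. The titer in plaque-forming units per milliliter is the count divided by the product of the volume spotted in milliliters and the dilution. Where there are no plaques, report the detection limit.
5. Divide each titer by the wild-type titer on the same medium to get the efficiency of plating. A value near one means that sensitivity is fully restored.
6. Repeat with independent cultures, and report the two phages separately.

A few plaques on the uninduced lawn need not worry you, since pBAD can allow a little expression without inducer. If induction brings back S6 and Y2 plaques, write that *pgm* restores infection by both phages and finish the figure.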